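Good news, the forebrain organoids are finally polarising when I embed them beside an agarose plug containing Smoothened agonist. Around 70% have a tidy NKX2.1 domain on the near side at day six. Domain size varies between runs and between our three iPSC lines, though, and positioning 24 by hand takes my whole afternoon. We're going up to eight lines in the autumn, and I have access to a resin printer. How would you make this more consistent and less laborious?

I would print a mould that casts agarose wells at a fixed distance from a SAG reservoir. You can then pipette organoids into position, which removes both the slow step and a likely source of variation. With 70% already polarising, keep your current dose and timing to begin with.

1. Design a stamp for a 24-well plate, with a tapered organoid pocket about 20% wider than the organoid and a slot matching your plug volume. Try gaps of 0.3, 0.6 and 1 mm alongside your present spacing.
2. Wash and post-cure the print thoroughly, then soak it for several days in changes of water, as resin leachates can be toxic. If organoids fare worse than hand-placed controls, use a biocompatible resin or a PDMS replica.
3. Cast 2% agarose and equilibrate it in medium. Drop in organoids with a wide-bore tip, secure them with your usual matrix, and add the SAG agarose last so exposure starts together.
4. Standardise the tissue by aggregating a fixed cell number and accepting a narrow diameter range. Use single-use SAG aliquots and fixed medium volumes and changes, because SAG escapes the plug within hours and accumulates in the bath.
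5. Test each line at half, usual and double dose, since lines differ in responsiveness even with perfect geometry. Include vehicle and uniform SAG controls. A line that responds poorly to uniform SAG probably needs its neural induction or timing adjusted.

Pilot this on your three current lines over two or three runs, scoring the NKX2.1-positive fraction of each organoid, with FOXG1 to confirm telencephalic identity. In the autumn, include one reference line in every run so you can separate line effects from batch effects.

If domains still vary, fusing each organoid to a small aggregate of inducible SHH-expressing cells gives a more sustained source, though it takes longer to establish. Before printing, add an orientation notch to the stamp so you can find the source side after fixation and sectioning.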